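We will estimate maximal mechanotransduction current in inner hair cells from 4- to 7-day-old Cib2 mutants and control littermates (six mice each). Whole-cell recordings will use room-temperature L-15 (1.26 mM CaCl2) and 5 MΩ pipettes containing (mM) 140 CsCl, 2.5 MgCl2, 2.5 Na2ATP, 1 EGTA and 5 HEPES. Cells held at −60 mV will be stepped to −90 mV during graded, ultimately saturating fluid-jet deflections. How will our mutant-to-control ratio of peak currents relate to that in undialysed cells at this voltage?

Let's write peak current as the number of working channels, times their conductance, times open probability, times driving force. We want to know whether breaking into the cell changes any of these differently in the two genotypes. Caesium passes readily through the transduction channel and the reversal potential stays near zero, so both groups have about 90 mV of driving force, and any small effect of replacing potassium should cancel.

The tempting worry is calcium. We replace the native buffers with 1 mM EGTA, and CIB2 binds calcium, so the mutant might respond differently. Buffering does affect adaptation, resting open probability and the position of the activation curve. But we drive the bundle to saturation, where a shifted curve reaches essentially the same plateau. Calcium block of the pore depends mainly on the bath, which is shared. To move the ratio substantially, buffering would have to clip the saturated peak in just one genotype, which is unlikely to be more than a small effect.

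Could we wash out CIB2 itself? It is small, but the relevant pool is bound to the channel complex at the stereociliary tips, and transduction normally persists through minutes of whole-cell recording. A weakly bound mutant protein might leave faster, but nothing here points to that, and it would show as progressive rundown after break-in.

Then we have series resistance. As a rough estimate, 1 nA through 10 MΩ costs 10 mV, or about a tenth of the driving force. Larger control currents lose more, so a true ratio of 0.50 might read 0.53, and ordinary compensation shrinks that further.

So we should expect essentially the same mutant-to-control ratio as in undialysed cells at −90 mV, even if the absolute currents differ a little. A reduced or absent mutant current can be read as a real loss of maximal transduction.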